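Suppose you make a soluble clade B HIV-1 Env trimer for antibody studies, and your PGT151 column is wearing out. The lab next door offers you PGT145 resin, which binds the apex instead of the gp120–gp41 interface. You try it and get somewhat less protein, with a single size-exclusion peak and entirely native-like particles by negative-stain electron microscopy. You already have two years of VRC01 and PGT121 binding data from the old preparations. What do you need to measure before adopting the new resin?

Most of you would recheck the apex and the interface. But your harvest is a mixture of differently glycosylated molecules, and a column keeps whole molecules, with all their distant glycans. Binding can therefore change anywhere on the trimer while the micrographs look identical. Provisionally, expect PGT145 material to bind less VRC01 at the CD4 site and less PGT121 at the V3 glycans. That expectation rests on one genotype, and the glycan explanation is correlative, so you must measure your own.

Divide one harvest among PGT145, PGT151 and a less selective column such as 2G12, and finish with identical size exclusion. Capture equal amounts for surface plasmon resonance and probe every major epitope cluster. Never normalize to VRC01, since it may be the very thing that moved. Read binding level separately from dissociation, then titrate Fabs. Fabs per trimer equals (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Compare any differences with site-specific glycan mass spectrometry, and adopt whichever column keeps the epitopes you study.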